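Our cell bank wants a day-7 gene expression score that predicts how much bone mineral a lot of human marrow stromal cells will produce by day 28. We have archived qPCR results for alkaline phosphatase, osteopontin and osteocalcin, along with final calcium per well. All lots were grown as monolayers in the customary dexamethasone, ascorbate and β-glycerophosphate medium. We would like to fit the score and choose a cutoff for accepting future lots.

A useful cutoff requires that both predictor and outcome reflect bone-forming ability, so work out how each arises.

Between feeds, free phosphate follows P(t) = P₀ + cumulative release − cumulative removal. Release from β-glycerophosphate depends largely on the lot's alkaline phosphatase and accelerates with differentiation. Feeding returns P to approximately P₀. Each lot therefore sets its own fluctuating dose.

That dose enters both sides of your regression. It shifts marker transcripts, and it drives calcium deposition, including nonspecific precipitation. A score could thus predict calcium well merely by identifying lots that release phosphate quickly.

To break this link, eliminate release and set P₀ yourself in new calibration cultures:

1. Bring 0.3 M sodium phosphate to pH 7.4 by mixing dibasic and monobasic solutions about four to one, then filter-sterilize it.
2. Add 10 mL per liter of low-glucose DMEM with 10% serum, supplying 3 mM in place of β-glycerophosphate. Include 100 nM dexamethasone, 50 µM ascorbate-2-phosphate and 20 mM HEPES.
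3. Induce at confluence on gelatin-coated plastic, renewing medium twice a week through day 28 and preparing it weekly. Collect RNA from these cultures and from induced partners lacking added phosphate.

The outcome needs a second measurement, since calcium alone says nothing about composition and infrared spectra can miss precipitation.

4. Use Tris-buffered saline for washing and fixation. Scrape into 1 M HCl, hold at 37 °C for 48 hours and centrifuge.
5. Quantify calcium by o-cresolphthalein complexone and phosphate by malachite green. Record both and divide calcium by phosphate in moles.
6. Before fitting, flag ratios well short of 1.63 as probable precipitation, and do not count those lots as high performers. The ratio includes protein-bound ions, so confirm the phase by X-ray diffraction.

This approach has modest support and mixed results across laboratories. Confirm that spent-medium phosphate holds steady across lots, and validate the cutoff on fresh ones.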